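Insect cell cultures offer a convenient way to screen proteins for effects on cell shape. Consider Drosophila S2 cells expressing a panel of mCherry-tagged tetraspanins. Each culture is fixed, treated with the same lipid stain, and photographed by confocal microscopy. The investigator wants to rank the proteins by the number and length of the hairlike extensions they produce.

A traced extension ends where its label ends. Dyes such as DiI-C18 can fill induced tubules incompletely, so uniform staining may penalize the strongest inducers. The evidence comes from one protein, so check your stain against the tag. Trace mCherry itself, using an mCherry-tagged surface membrane protein that induces no tubules as the control. If a common stain is required, try NBD-C6-sphingomyelin, which reaches tips better. Fixation can also shorten or remove extensions. Compare mCherry counts and lengths before and after fixing every group, and measure live if either drops.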